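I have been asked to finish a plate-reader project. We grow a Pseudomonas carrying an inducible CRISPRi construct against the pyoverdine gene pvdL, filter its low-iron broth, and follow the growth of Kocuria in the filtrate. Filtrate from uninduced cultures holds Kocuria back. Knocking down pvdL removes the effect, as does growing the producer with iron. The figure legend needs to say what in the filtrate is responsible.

Both treatments switch off one pathway, and a separate antimicrobial could depend on its machinery or signalling. Even a clean deletion would leave that open. I need purified pyoverdine, checked by HPLC, in these same wells at concentrations bracketing the filtrate's, beside iron-loaded and solvent controls. I will also measure pyoverdine and inhibition across other low-iron media and mutants, since plentiful pigment without activity would argue that it is insufficient. Unless realistic doses reproduce the effect and activity purifies with the pigment, my legend will say "pathway-dependent inhibition, compound unidentified."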